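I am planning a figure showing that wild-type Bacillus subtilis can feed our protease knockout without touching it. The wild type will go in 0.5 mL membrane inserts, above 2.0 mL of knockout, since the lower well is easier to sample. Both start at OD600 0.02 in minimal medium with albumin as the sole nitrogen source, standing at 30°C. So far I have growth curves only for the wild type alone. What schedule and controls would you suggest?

Reverse the placement first. A small producer population might seem to mean just a longer wait, but your layout could leave both strains without measurable growth. The likely reason is that the wild type bears the whole enzyme cost while the knockout takes much of the released nitrogen.

1. Confirm dependence on the enzyme. The knockout alone should fail on albumin and grow on glutamate.

2. Calculate its starting share of all connected liquid: f = DnVn / (DnVn + DpVp). D is cell density, V is volume, n is the knockout and p is the producer. Your equal densities cancel, leaving 2.0/2.5 = 0.8. With wild type below, f is 0.2, which favours rescue.

3. Hold that layout constant and change inoculum densities to give f = 0, 0.1, 0.2, 0.5 and 0.8, each at several albumin concentrations and with independent replicates. Swapping alone changes both position and ratio. As rough, model-based guides for Bacillus, expect to lose a third of the yield at 0.1, most at 0.5 and nearly all at 0.8.

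4. Set producers opposite cell-free medium in both positions. Better growth there than opposite knockouts points to suppression beyond simple dilution. Repeat the pairings on glutamate, where both should grow.

5. Initially allow nine days on albumin and three on glutamate, but follow each mixture to its own plateau. Stopping when pure wild type finishes can make a delay look like lost yield. Flat readings need not mean death, because starved Bacillus sporulates.

6. Add density times volume across compartments for total yield. Also divide the final knockout fraction by its initial fraction for relative fitness. Knockouts can gain share while yield plunges.

The Bacillus evidence covers one strain background and one protein. Results elsewhere are mixed, with mixtures of other organisms sometimes equalling or exceeding pure producers, so let your own ratio series decide the figure's conditions.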